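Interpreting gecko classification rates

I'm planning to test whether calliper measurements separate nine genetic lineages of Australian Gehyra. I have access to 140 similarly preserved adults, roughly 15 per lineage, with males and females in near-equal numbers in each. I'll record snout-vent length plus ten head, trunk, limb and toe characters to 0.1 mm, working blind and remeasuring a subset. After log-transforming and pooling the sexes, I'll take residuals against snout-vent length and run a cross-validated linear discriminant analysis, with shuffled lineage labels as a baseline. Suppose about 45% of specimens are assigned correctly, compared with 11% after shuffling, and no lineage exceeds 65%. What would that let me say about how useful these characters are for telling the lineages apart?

Discriminant analysis finds combinations of measurements that vary more between lineages than within them, and cross-validation tests those combinations on animals left out of the fitting. Because you use residuals, it mainly tests body proportions. With nine similarly sized groups, chance is about 11%, matching your shuffled baseline.

Pooling the sexes could create false differences if sex ratios varied among lineages, but yours are all near even. Size adjustment also removes most of any simple size dimorphism. Remaining sex differences in shape may add some scatter, but they would have to dominate the variation within lineages to be hiding reliable separation, which is unlikely for these characters.

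You could therefore say that the lineages differ in average proportions but overlap extensively. At 45%, with a rough 95% margin of eight percentage points, assignment is about four times better than chance. Yet more than half the specimens are misidentified, and even the best lineage is missed at least a third of the time. These characters carry real lineage information, but cannot reliably identify individual geckos on their own.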